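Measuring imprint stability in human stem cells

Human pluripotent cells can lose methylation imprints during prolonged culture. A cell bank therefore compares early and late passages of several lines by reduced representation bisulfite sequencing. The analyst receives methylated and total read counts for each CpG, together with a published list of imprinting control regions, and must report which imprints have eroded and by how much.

The listed coordinates must be checked before they are used for scoring. A catalogue may divide one differentially methylated region into two entries or end it too soon. Because this assay reads the genome in patches, nearly all the informative CpGs at a locus can lie in the omitted DNA. Simple overlap then understates the loss or makes the locus appear unsequenced.

Begin by testing CpGs across the whole genome. Reasonable criteria are at least 20 reads in every sample, a change of at least 25 percentage points, and q ≤ 0.01.

Next comes the decisive inspection. Draw every covered CpG at each locus, significant or otherwise, including the spaces between entries and 1–2 kb of flanking DNA. Count tested and hypomethylated sites within, between and beside the entries. An eroded imprint appears as about 50% methylation at early passage, reflecting one methylated allele, followed by severe loss. A modest decline alone is weak evidence, because culture also alters nonimprinted DNA.

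Merge entries at a locus when the intervening sites share the imprint pattern. Extend an edge through an adjoining run that shows it across replicates, ending at the last supporting CpG. Adding a fixed margin everywhere can dilute the score with unrelated sequence.

Apply the resulting coordinates to every sample. Calculate 100 × methylated reads / total reads for each CpG, then average all sites adequately covered in every sample, regardless of significance. Report each revision with both sets of scores and counts. Early passages should remain near 50%, and added sites should resemble those in well-annotated regions. Few significant sites do not prove retention, and a locus is unassessable only once its surroundings have been examined.

Most entries will probably need no alteration. Support for this practice comes from very few mouse loci, and selecting edges in the scored samples can inflate loss, so verify important changes in independent lines or with allele-specific data. These working boundaries do not map functional elements, recover unsequenced DNA or locate imprints already lost at early passage.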